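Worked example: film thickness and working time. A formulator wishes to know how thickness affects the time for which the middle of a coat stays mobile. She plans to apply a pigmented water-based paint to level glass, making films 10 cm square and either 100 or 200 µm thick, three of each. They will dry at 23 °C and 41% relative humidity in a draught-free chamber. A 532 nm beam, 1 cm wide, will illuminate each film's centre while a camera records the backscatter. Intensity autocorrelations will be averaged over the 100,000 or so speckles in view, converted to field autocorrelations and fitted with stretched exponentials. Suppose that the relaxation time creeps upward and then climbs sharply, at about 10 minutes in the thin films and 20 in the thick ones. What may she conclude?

I first wonder whether the average mixes wet and set paint, since films dry inward from their edges. The illuminated spot is about 4.5 cm from the nearest edge, though, and the level glass and still air favour uniform drying there. A front crossing the spot, or finer patchiness, could broaden the decay and alter the stretching exponent, but would hardly turn ten minutes into twenty.

What else does the glass do? It absorbs no water, so both thicknesses lose water only upward. Any static reflection would mainly change the correlation's amplitude or baseline, leaving the timing of the sharp climb much the same.

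The beam could also warm the pigment. With the few milliwatts normally sufficient, spread over a centimetre and with glass conducting heat away, I'd roughly expect a degree or less, similar for both films. That is far too little to explain a twofold difference.

I think she may conclude that doubling the thickness roughly doubles the time for which the centre stays mobile, from about 10 to 20 minutes, for this paint on glass under these conditions. That fits twice as much water per unit area leaving at a similar evaporation rate.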